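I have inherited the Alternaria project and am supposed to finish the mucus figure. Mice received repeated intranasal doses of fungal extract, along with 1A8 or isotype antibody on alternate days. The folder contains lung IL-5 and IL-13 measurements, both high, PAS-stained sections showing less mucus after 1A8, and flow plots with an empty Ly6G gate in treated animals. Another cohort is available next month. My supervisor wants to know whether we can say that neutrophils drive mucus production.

With that much IL-5, I expect plenty of eosinophils, and in such lungs they can express Ly6G. We may have removed two populations. The empty gate cannot even prove neutrophil loss, because injected antibody hides the epitope.

I will first stain challenged mice that never received 1A8, judging eosinophil Ly6G against a fluorescence-minus-one control. Expression varies between models, and naive lungs could mislead me.

What I need most is absolute counts obtained without Ly6G. I will take eosinophils as high-side-scatter cells positive for CD11b and Siglec-F and low for CD11c, and check both granulocyte identities on cytospins. For eosinophils, neutrophils and CD4 T cells, I will calculate percent loss as 100 × (1 − treated / isotype).

If eosinophils hold steady, our claim has support. Otherwise I need anti-CCR3 and its own isotype, with neutrophils spared and eosinophils reduced at least as far as with 1A8. Should mucus persist, neutrophils remain implicated. Should it fall, I would test 1A8 in eosinophil-deficient mice.

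For now, my legend will say that anti-Ly6G reduced mucus, possibly through either cell type.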